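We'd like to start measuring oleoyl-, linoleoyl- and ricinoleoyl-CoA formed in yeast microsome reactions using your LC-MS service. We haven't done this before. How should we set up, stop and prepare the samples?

I'd stop the reactions with cold organic solvent and submit the whole cleared extract. Avoid your usual chloroform extraction, which leaves acyl-CoAs in the aqueous phase and interface. Start with a small pilot:

1. Incubate 20 to 50 µg microsomal protein with your substrates in 100 µL buffer at pH 7.2 and 30 °C for 0, 5, 15 and 30 minutes. Leave out detergent and use fatty-acid-free BSA if needed.
2. Include empty-vector and no-CoA controls, plus a stopped reaction spiked with all three products to check recovery. Also incubate each product with empty-vector microsomes at your working BSA concentration. Yeast thioesterases hydrolyse ricinoleoyl-CoA especially quickly and BSA barely protects it, so little may survive even when plenty forms.
3. Stop with 400 µL ice-cold acetonitrile/isopropanol (3:1) containing 1% acetic acid and 100 pmol heptadecanoyl-CoA as internal standard. For time zero, add this before the microsomes.
4. Vortex, leave on ice for 10 minutes and spin at 16,000 g for 10 minutes at 4 °C.
5. Transfer the supernatant, store at −80 °C and send on dry ice. Keep it cold and mildly acidic, since thioesters hydrolyse in alkali.

Please send your buffer recipe, expected yields and standards for all three products, because their responses differ. If your acyl donor is a lipid such as PC, ask for free fatty acids too, so we can include hydrolysed product. Source ricinoleoyl-CoA early, as it may need custom synthesis. Yeast supplies its own oleate, so expect the highest background there.

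If recovery is poor or salts suppress the signal, we can add solid-phase cleanup before you commit to triplicates.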